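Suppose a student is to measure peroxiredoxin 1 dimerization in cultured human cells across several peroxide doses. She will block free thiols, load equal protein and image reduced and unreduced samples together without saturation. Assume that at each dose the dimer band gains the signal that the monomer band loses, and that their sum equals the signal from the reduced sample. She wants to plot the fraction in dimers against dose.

**1. When does a weaker monomer band give a false impression of complex formation?**

It can do so when signal goes missing from the lane. With MITF in peroxide-treated human melanocytes, the monomer band can nearly vanish, although reducing the lane after separation shows most detected protein at or near monomer size. A lane with missing signal has to be separated first and reduced afterwards before anyone says where the protein went.

**2. Does that concern apply to this student?**

No, because her signal is fully accounted for. Whatever leaves the monomer position turns up in the dimer, and reduction reveals nothing extra. A second gel dimension would have no shortfall to investigate.

**3. How should she get her curve?**

She should use ordinary densitometry. In each unreduced lane, she subtracts local background and measures the monomer signal M and the dimer signal D. The fraction in dimers is D/(M + D). She should calculate this for each independent culture and plot the mean and spread at every dose.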